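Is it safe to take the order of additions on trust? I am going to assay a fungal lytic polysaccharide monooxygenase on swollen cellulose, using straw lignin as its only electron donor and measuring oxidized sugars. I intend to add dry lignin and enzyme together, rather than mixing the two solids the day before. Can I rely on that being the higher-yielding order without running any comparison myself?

It is the right default, but labs disagree on the effect, so check before calling it higher-yielding in your hands. Your order avoids the loss seen with MtLPMO9 when wheat-straw lignin and swollen cellulose first sit together for 24 hours at 50 °C, with nothing removed. Run both orders once in triplicate, including no-enzyme blanks and allowing equal time with enzyme. A gap wider than the replicate scatter answers your question. Carry on adding them together, and accept day-before mixing only if it does at least as well.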